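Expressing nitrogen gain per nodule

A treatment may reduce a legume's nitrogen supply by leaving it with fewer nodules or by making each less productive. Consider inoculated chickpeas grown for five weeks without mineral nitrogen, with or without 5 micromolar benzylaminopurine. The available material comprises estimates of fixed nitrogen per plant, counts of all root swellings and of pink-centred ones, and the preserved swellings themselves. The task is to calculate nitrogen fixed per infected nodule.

Establish the denominator first. Cytokinins such as benzylaminopurine can induce chickpea pseudonodules with pink centres and peripheral vascular bundles but no rhizobia. If these make up half the pink count, each true nodule will appear half as productive as it is.

Sample swellings randomly within each plant, whatever their colour. Embed them in 3% agarose, cut central 100 micrometre sections and stain with 0.05% toluidine blue at pH 4.4. Adjust staining on identically preserved references from uninoculated hormone-treated plants and inoculated solvent-treated plants. Uninoculated solvent controls check for contamination.

Large central cells with dark purple contents establish infection. Several sections containing only smaller cells with clear interiors indicate its absence, even if the walls stain. Decayed specimens are unscorable. For each plant, calculate:

Infected nodules = total swellings × infected fraction of its own sample.

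Divide that plant's fixed nitrogen by this number. The nitrogen measurement remains essential, since staining shows only infection.

Pink pseudonodules are documented only sparsely, so inspect mature uninoculated, treated roots to see how your cultivar behaves.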